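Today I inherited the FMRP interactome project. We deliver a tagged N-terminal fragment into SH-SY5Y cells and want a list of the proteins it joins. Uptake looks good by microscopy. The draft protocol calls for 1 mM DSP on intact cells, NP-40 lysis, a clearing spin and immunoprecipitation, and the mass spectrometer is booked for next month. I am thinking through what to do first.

A rushed partner list would describe the leftovers, because 1 mM DSP can send most of this fragment into the pellet, probably as crosslinked RNA-protein networks. I expect it to stay soluble around 1–10 µM, so even stepping down to 50 µM could mislead me. My starting point is 10 µM for half an hour at room temperature, with a pilot covering 0.5–100 µM. Those figures have little backing across cell lines. I will blot pellets beside supernatants and take the highest dose that leaves both fragment and endogenous FMRP as soluble as without DSP.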